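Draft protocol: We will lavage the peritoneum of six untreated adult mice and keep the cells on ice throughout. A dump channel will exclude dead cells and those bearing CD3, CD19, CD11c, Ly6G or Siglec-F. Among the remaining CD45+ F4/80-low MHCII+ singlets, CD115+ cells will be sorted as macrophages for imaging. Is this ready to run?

Comments: CD115 is easily lost from warm cells, but yours stay on ice.

The sort does take its name from a single marker, which misleads whenever something else in the sample bears that marker. Bacteria already living in a mouse, for instance, can share an inoculated strain's sequence type and be mistaken for it.

For that to happen, the second population must reach the gate. In the resting peritoneum, apparent dendritic cells do share CD115 and get labelled as macrophages, but they lie in the CD11c+ subset. Your dump channel has already removed them. The CD115+ CD11c− cells that remain are monocyte-derived macrophages, so the surface sort is sound and needs no RELMα stain. Go ahead as drafted.

1. Stain cold with the planned panel.
2. Gate dump-negative CD45+ F4/80-low MHCII+ singlets.
3. Sort the CD115+ cells for imaging, recording them as CD11c− macrophages.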